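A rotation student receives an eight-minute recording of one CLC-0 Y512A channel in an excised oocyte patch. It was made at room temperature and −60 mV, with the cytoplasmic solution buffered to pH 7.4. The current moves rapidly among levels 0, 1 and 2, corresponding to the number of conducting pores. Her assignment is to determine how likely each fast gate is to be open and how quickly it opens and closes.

**Question 1. Can she use the whole recording, perhaps after trimming any obvious gaps?**

She cannot. Level 0 occurs both when the two fast gates happen to be shut and when the common slow gate shuts, which still happens often in Y512A under these conditions. Some slow closures last less than 200 ms and merge with the tail of the roughly 10 ms fast closures. Keeping them counts inactivated time as time spent waiting for a fast gate to open. Open probability and opening rate then come out too low, although the closing rate is nearly right. C212S would have largely avoided this problem.

**Question 2. How should she obtain the three values?**

She should look for slow closures in a copy filtered near 5 Hz, then assign levels in a separate copy filtered near 100 Hz. On a semilogarithmic cumulative plot of level 0 durations, she fits the first straight stretch to find the time constant τ₀.

The decisive step is to discard every level 0 event exceeding 5τ₀, about 50 ms here, including its full duration and both bordering transitions. A different voltage, chloride concentration, pH or temperature would require a fresh cutoff. With Tᵢ as the retained time at level i and Nᵢⱼ as the retained transitions from i to j, she uses these formulas.

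- The open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
- The opening rate per pore is α = (N₀₁ + N₁₂)/(2T₀ + T₁).
- The closing rate per pore is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Dwells near the filter's dead time call for a missed-event correction.

**Question 3. How can she tell whether it worked?**

The three occupancies should approximate (1−Po)², 2Po(1−Po) and Po², and τ₀ should approximate 1/(2α). If N₁₂/T₁ is clearly larger than α, inactivated time remains. She should also try cutoffs from 4τ₀ to 10τ₀ and report their effect along with the fraction of time discarded. Duration cannot separate equally brief slow and fast closures, so failed checks mean she needs a model with explicit inactivated states.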